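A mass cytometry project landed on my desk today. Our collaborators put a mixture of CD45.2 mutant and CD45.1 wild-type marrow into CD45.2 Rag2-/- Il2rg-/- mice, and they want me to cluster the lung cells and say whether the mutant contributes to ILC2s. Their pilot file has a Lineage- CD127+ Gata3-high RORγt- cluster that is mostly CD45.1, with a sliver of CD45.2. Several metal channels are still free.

I cannot label that sliver mutant yet, because the recipients are CD45.2 too. Their lungs can hold on to immature ILC-like cells, some with abundant Gata3, and an algorithm could easily group those with true ILC2s. The congenic stain identifies only the competitor.

Two free channels should therefore go to ST2 and CD25, which those host cells do not express. I will credit the mutant only with CD45.2 cells in the cluster that carry both, in numbers clearly beyond background.

To learn that background, I will request lungs from ungrafted hosts given the same conditioning and stain them in the same batch. What is known comes from descriptive flow cytometry, and labs disagree, so this colony needs its own check. I want next to no double-positive events there.

I also want matched chimeras made from two wild-type marrows. They will show that the gate works and provide the reference CD45.2/CD45.1 ratio among mature cells, since either marrow can engraft better. Should the sliver lack ST2 and CD25, I will leave it unassigned and ask for fluorescence-sorted cells to genotype.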